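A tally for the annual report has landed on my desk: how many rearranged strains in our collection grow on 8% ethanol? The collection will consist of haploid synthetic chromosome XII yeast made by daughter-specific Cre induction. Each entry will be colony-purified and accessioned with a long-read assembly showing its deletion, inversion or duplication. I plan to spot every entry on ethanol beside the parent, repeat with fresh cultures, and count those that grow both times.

Growth would be a poor guide to rearrangement if I were picking directly from an induced culture. In this very strain, that route gives many colonies on 8% ethanol with no detectable change, even alongside a blank uninduced plate. Those survivors need genotyping before anyone counts them as rearranged, and selecting for an inherited marker of Cre activity helps enrich for the right ones.

My entries, though, will each be a purified clone whose rearrangement is already shown by sequence. An unrearranged survivor has no route into the tally, because it would never receive an accession. The ethanol plate only has to tell me which entries grow, and repeated spotting beside the parent answers that. A reporter or another round of PCR would add nothing.

The report asks for a count and makes no claim about which changes cause tolerance, so it needs no crosses either. I will run the spots as planned and report the number that grow both times, out of the number tested.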